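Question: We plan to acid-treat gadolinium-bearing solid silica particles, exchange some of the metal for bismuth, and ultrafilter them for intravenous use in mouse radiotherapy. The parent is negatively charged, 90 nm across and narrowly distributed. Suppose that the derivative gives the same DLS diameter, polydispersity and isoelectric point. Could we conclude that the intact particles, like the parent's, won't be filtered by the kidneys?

Best answer: Inferring kidney handling from a DLS match after processing can go wrong. Processing probably removes the smallest particles, and DLS can miss the resulting 1–2 nm shift. With ultrasmall sensitizers, blood clearance may then take hours longer, which is why they need Taylor dispersion sizing and their own time course before an irradiation time is chosen.

That trouble depends on being near 6–8 nm, where a nanometer changes filtration substantially. Yours are 90 nm, more than ten times the cutoff. DLS is well suited to narrowly distributed particles of that size, and an overlooked nanometer or two would leave them just as unable to cross a healthy glomerular filter.

So yes, your usual measurement answers this question. Report the DLS diameter and polydispersity, and state that intact particles of both kinds are too large for glomerular filtration.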